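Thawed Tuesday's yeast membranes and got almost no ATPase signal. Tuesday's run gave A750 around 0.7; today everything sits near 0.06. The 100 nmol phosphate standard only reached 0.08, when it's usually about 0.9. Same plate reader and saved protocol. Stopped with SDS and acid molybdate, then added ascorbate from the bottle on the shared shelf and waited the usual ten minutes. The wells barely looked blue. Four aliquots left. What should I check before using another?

The ascorbate has most likely oxidised. Your phosphate standard failed too, so the problem is in the colour development and the membranes are probably fine. Leave them frozen and test with standards alone.

1. Make fresh ascorbic acid from powder at your usual concentration. Run a blank and 100 nmol phosphate in assay buffer with old and fresh ascorbate side by side. If the fresh one gives about 0.9, you have your answer. The old solution may have yellowed, but it can fail while still looking clear.

2. If both stay pale, remake the acid molybdate, checking the acid concentration carefully, since too much acid suppresses the colour.

3. If that fails too, compare a fresh phosphate standard in water and in assay buffer. Colour only in water points to a wrongly made or interfering buffer. If neither turns blue, borrow working reagents or try another bottle of ascorbic acid powder.

If you still have today's plate, add fresh ascorbate to a few sample and standard wells. Blue standards would confirm the diagnosis within ten minutes, though the sample readings won't be usable because ATP hydrolyses while sitting in acid.

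Thaw the next aliquot once the standard curve is back to normal. From then on, make ascorbate on the day and develop one standard before taking membranes out of the freezer.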